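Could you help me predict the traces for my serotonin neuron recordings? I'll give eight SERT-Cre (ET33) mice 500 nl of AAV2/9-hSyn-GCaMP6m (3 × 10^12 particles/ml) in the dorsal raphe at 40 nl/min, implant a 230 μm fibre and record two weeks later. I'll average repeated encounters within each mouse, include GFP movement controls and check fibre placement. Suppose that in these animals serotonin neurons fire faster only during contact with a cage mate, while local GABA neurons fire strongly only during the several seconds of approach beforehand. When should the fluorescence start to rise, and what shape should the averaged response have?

Let's imagine we are a GABA neuron beside the injection site. The virus arrives, we take it up, and its synapsin promoter works in us as it does in other neurons. We have no Cre, but AAV2/9-hSyn-GCaMP6m, as written, has no DIO or FLEX switch requiring it. Over two weeks we fill with indicator, just like our serotonin neighbours.

We might worry about stray Cre activity or leak from a switched vector, but those would usually label only a few cells. Here the Cre genotype provides no selection at all. GABA neurons are a substantial population in and around the dorsal raphe, so their strong firing should be readily visible.

Now a cage mate comes into range. We fire during approach, and our fluorescence rises within a few hundred milliseconds. At contact we quieten and fade over a second or two, while the serotonin neurons brighten. The fibre sums both populations. GFP controls and placement checks won't reveal that mixture, and averaging will preserve it.

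We should therefore expect fluorescence to start rising during approach, several seconds before contact, and remain elevated through contact before decaying after separation. It will probably form one broad response with an early shoulder, or two humps, depending on each population's contribution. The early rise would be GABA activity, easily misread as serotonergic anticipation. To obtain a serotonin trace starting at contact, we need a Cre-dependent vector such as AAV-hSyn-FLEX-GCaMP6m, with specificity confirmed by TPH2 staining.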